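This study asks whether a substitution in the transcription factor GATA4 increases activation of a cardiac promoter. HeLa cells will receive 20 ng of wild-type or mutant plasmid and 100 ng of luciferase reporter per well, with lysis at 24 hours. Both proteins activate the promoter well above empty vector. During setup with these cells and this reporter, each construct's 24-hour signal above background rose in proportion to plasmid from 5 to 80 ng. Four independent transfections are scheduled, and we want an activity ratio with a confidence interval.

A next-day comparison of two active, overexpressed proteins can mislead when the response has reached its ceiling. The weaker protein catches up, and the remedy is to harvest at around 9 hours or reduce the plasmid dose. Here, both constructs still respond proportionally at four times the planned dose, in the same cells, on the same reporter and at the same harvest time. The assay has ample headroom, so we will retain 20 ng and 24 hours.

1. Each transfection will include wild type, mutant and empty vector in triplicate wells. All wells will receive the same amount of reporter and total DNA, and the three groups will share a plate.
2. We will lyse all wells 24 hours after adding the transfection mix and measure them with identical instrument settings. Wells will be excluded only for recorded technical faults, such as cell loss or a failed substrate injection.
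3. Within each transfection, we will average the triplicates and divide each construct's mean by the empty-vector mean. Mutant fold induction divided by wild-type fold induction gives that transfection's activity ratio.
4. We will take logarithms of the four ratios, calculate their mean and a 95% t interval with three degrees of freedom, and transform back. Independent transfections are the replicates, because wells sharing a mix also share its errors.
5. Parallel wells given 20 ng will be immunoblotted at 24 hours. If abundance differs, we will not attribute a signal difference solely to activity per molecule.
6. We will report the ratio together with the cell line, reporter, dose and time. With comparable protein levels, an interval wholly above one will support increased activity. A narrow interval around one will support similar activity on this promoter, while a wide interval spanning one will be inconclusive.

No earlier harvest or further dilution is needed. We would examine the dose response again if the work moved to another cell line or promoter.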